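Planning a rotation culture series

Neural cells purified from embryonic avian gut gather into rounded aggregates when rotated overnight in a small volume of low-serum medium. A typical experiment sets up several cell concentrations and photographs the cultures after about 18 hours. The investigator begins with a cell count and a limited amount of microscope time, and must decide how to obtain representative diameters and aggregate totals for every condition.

Plan for the densest cultures to contain smaller aggregates in disproportionately large numbers. For quail cells, expect little change in diameter between roughly 0.2 and 0.5 million cells/ml, followed by a decline towards 1 million. Neither frequent collisions nor self-limiting growth predicts this. Growth is restrained by a poorly adhesive shell of crest cells around the neurons, but that shell does not specify a final size. Crowding may start many clusters that exhaust the free cells and then fuse poorly, although this explanation is untested.

1. Count cells after they recover from sorting. Where density is not the variable, use about 0.3 million cells/ml throughout.

2. Match duration, rotation speed and composition, since longer culture, fast rotation and neuron enrichment each increase diameter.

3. Pilot the extreme densities and estimate numbers from N2/N1 = (C2/C1) × (f2/f1) × mean(d1³)/mean(d2³). Here N is aggregate number, C is starting density, f is the fraction incorporated and d is diameter. This assumes equal volumes and packing, with negligible division.

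4. Select magnification using the densest culture, beginning with 20× phase contrast. Calculate the fields required by dividing a target of at least 50 aggregates by the sparsest culture's count per field.

5. For diameters, allow five minutes of settling, move the bottom 20 µl to a non-adhesive dish and swirl to centre the aggregates. For totals, tile the entire sample, because centred fields are unrepresentative. Define inclusion rules in advance and record small or loose clusters separately.

6. Repeat with independent preparations. If diameter declines without a more than proportional gain in number, look for dead or unincorporated cells.

Support comes from a single laboratory, covers only well-defined round aggregates and is qualitative for number. Establish the threshold and magnitude locally, and do not assume the pattern extends to proliferating neurospheres, freely fusing aggregates, microwells or ganglia in vivo.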